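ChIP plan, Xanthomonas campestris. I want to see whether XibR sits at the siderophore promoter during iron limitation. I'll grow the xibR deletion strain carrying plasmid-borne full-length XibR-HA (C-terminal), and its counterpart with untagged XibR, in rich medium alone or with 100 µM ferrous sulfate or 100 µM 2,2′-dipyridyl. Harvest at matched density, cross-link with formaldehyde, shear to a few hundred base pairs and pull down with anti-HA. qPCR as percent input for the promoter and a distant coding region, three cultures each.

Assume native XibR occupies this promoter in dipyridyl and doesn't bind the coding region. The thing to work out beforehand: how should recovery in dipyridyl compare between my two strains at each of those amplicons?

The tag sits at the C terminus, which in NtrC-type regulators such as XibR is the end carrying the DNA-binding helix-turn-helix. Could it disturb promoter binding? It would have to obstruct that fold or prevent oligomerization. HA is only nine residues, has no bulky structure and is appended to the complete protein, and such tags are usually tolerated. Nothing here suggests lost function. A modest drop in affinity would reduce the enrichment without changing its direction, and reaching background would take near-complete loss of binding. That is too unlikely to alter the prediction.

The comparison between strains then comes down to the epitope. XibR should occupy the promoter in both, but anti-HA can specifically recover only the tagged version. The untagged strain reports nonspecific sticking to antibody and beads, with the same deletion background and dipyridyl exposure. Shearing to a few hundred base pairs separates the promoter from the distant coding region, and percent input corrects for the amount of starting chromatin.

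Expected in dipyridyl: promoter recovery should be clearly higher with XibR-HA than with untagged XibR. Coding-region recovery should be low and similar in the two strains, close to the untagged promoter value. The fold enrichment will depend on occupancy and pull-down efficiency, but across the three cultures, only the promoter in the tagged strain should stand well above background.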